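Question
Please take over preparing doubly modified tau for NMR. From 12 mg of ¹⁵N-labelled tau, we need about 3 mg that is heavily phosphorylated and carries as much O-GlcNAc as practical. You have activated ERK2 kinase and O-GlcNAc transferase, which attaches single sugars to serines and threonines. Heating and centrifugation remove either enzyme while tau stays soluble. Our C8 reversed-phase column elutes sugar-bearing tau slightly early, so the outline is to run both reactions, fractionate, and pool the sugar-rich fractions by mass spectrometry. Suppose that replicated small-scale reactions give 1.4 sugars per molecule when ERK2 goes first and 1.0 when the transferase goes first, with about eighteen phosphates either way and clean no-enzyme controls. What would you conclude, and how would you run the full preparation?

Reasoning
The small reactions show that running ERK2 first gives about 40% more sugar in the unfractionated mixture, and that prior sugars barely affect the phosphate total. Phosphorylated tau may be the better transferase substrate, although it has also been heated and carries over nucleotides and magnesium, so the mechanism is unsettled. Following the better order is tempting, but we will keep only a quarter of the protein, so what matters is how well we can select that quarter.

With ERK2 first, tau leaves the kinase as a mixture of phosphate numbers and positions averaging eighteen. Heating removes the enzyme and preserves that variety, and the transferase then adds a sugar or two. On C8, the salts and nucleotides wash through, so they pose no problem for the final sample. However, each phosphoform has its own retention, and their spread could easily swamp the slight shift from a sugar. Mass spectrometry cannot rescue fractions that all contain much the same mixture, so the pool would probably stay near 1.4. Reversing the reactions and fractionating at the end meets the same problem.

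Tau that has seen only the transferase differs mainly in its sugars, which gives the column its best chance. If sugars are distributed roughly randomly around a mean of 1.0, about 37% of molecules have none, 37% have one and 26% have more. Discarding the bare molecules gives about 1.6, and keeping the best 40% gives about 1.9. Real peaks will overlap and deliver less, but there is room to beat 1.4.

Would that enriched pool still phosphorylate well? Eighteen phosphates in either order suggests so, and the sugars should survive both the kinase reaction and heating. Keeping 40% means 4.8 mg before losses, so we need roughly 65% recovery, which is tight but plausible.

I am fairly confident in moving the column between the reactions, though less sure how large the gain will be. I would glycosylate, heat and spin, fractionate on C8, and pool about 4 mg of the richest fractions by mass. I would then exchange that pool into kinase buffer, phosphorylate, remove ERK2 and desalt for NMR.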